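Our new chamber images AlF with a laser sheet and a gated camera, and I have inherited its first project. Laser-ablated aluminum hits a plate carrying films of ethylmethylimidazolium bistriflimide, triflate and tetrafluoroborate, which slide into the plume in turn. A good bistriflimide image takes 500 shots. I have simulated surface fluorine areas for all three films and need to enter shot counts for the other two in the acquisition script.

I could scale the counts by fluorine area, but the camera sees the products of the same aluminum chemistry that a photomultiplier would. That chemistry depends strongly on the anion. Triflate looks much like bistriflimide in a surface simulation, yet should be ten or more times dimmer. Tetrafluoroborate looks poorly exposed, yet should be about as bright as the reference.

I will provisionally enter 500 shots for tetrafluoroborate. For triflate, I will take a relative brightness r of 0.07. If signal photon noise limits the image, I need 500/r, or about 7,000 shots. If background limits it, I need 500/r², or about 100,000. Comparing blank frames with signal frames will tell me which applies.

My starting ratios come from a single, different instrument, so the script needs a calibration pass. I will use a fixed high fluence, return to bistriflimide between films, and sum the same image region over delays preceding any wall-scattered AlF. Those measured ratios will set the final shot counts.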